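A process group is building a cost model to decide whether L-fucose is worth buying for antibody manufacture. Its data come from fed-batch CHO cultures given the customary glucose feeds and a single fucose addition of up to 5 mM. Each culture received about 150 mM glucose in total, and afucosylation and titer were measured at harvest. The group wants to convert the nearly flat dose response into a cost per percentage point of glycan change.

Remeasure the response with fucose replacing glucose before pricing it. A bolus B over cumulative glucose G forms a share B/(B + G), here at most 3%, so flatness says little about larger shares. Splitting each feed's S moles into f × S fucose and (1 − f) × S glucose makes that share f. Test 8, 17, 33 and 67% against glucose alone, then cost the lowest useful fraction, including lost titer. This arithmetic does not prove that ratio matters more than dose or timing, and laboratories disagree, so check identical fucose schedules over full glucose too.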